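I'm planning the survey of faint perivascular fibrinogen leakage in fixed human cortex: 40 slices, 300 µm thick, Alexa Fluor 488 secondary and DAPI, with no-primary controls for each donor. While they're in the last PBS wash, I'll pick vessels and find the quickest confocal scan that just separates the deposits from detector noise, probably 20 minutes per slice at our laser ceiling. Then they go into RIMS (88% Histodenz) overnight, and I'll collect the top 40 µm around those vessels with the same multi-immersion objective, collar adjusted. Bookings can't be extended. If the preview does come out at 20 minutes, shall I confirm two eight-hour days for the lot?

Forty slices at 20 minutes take 800 of the 960 minutes available, leaving four minutes per slice for mounting and finding the vessels again. Even if handling took no time, scans just 20% longer would fill the booking. And the 20 minutes is chosen to barely clear detector noise, so there is no spare signal either.

That timing will be measured in PBS, whereas the survey happens in 88% Histodenz. I cannot assume Alexa Fluor 488 is equally bright in both. A concentrated iodinated solute changes the dye's surroundings and could reduce its emission or alter its bleaching. If the signal fell by a quarter, recovering the same separation would take about a third longer when photon noise dominates, and nearly 1.8 times as long when detector noise does. That means roughly 27 to 36 minutes per slice, with no more laser power available.

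Clearing could work in my favour by reducing scattering, but that benefit grows with depth, and I am collecting only the top 40 µm. It might offset a loss of brightness, though I cannot count on it. The shallow stack does make incomplete clearing of the slice centre unimportant, and using the same objective with its collar adjusted addresses most of the spherical aberration. Autofluorescence will vary between donors, but each has a no-primary control. Those controls cannot tell me how much specific signal survives the change of medium.

The risk is that faint deposits visible in the preview disappear at the same settings in RIMS, making leaky vessels look intact, and I discover it during a booking that cannot grow.

I would not confirm on the PBS timing. I would first put a few previewed slices with faint deposits into RIMS overnight, then find the shortest adequate scan of the same vessels, timing the handling as well. If the total fits comfortably within 24 minutes per slice, I would confirm the two days. If it does not, I would book for forty times the measured total, adding a third day or more as required.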